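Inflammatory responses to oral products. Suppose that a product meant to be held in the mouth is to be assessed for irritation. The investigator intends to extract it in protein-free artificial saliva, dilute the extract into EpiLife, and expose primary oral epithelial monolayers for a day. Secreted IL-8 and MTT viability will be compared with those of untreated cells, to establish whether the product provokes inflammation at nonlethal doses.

The extraction fluid is itself a stimulus in this system. At 5–20% v/v, protein-free saliva increases IL-8 with dose, by as much as roughly 15-fold, while MTT remains normal. Comparison with untreated cells therefore credits the product with the vehicle's effect.

Where practical, substitute three-dimensional EpiOral tissue, in which saliva produces no consistent IL-8 increase. First titrate product-free saliva against every intended endpoint, using 20–100% apically on tissue or 5–20% on monolayers. Select recipe, percentage and model together from those responses. Then keep total saliva constant across doses, and compare each extract with its matched blank.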